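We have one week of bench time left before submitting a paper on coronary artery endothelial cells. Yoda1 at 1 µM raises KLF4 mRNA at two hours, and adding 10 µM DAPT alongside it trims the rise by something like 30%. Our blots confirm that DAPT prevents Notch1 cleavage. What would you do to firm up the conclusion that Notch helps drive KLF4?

Spend the week finding out whether DAPT weakened your stimulus. It can lower Yoda1-evoked calcium entry by about as much as your transcript fell, and blocked cleavage does not rule that out. How widely this occurs is uncertain, so test your own conditions.

Load sister wells with 2 µM fura-2-AM for an hour and wash for 30 minutes. After a 60-second baseline, add Yoda1 with DAPT or vehicle. Integrate the baseline-subtracted 340/380 ratio over a fixed window including the plateau, subtract matching Yoda1-free controls, and calculate 1 − (DAPT area / vehicle area). Do not deduct this from the KLF4 loss, because the relationship may be nonlinear.

Next, repeat the calcium assay, a 30-minute cleavage blot and the qPCR with 5 µM GI254023X, which inhibits ADAM10. If it spares calcium while reducing cleavage and KLF4 induction, you have support for the pathway. If cleavage stops but induction survives, suspect DAPT's upstream effect. Naming Notch1 requires knockdown with its own calcium check. Should time run out, state that reduced entry could explain your result.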